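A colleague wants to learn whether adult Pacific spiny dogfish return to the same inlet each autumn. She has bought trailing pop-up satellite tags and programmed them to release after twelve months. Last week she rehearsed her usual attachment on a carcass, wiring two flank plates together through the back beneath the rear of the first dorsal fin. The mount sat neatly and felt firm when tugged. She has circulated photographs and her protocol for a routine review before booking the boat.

Both wires lie in muscle alone, and they must tow a tag for a year. In the closely related spurdog, wires gradually migrate through this thin muscle, presumably because of drag, and the whole mount can come away after about six to seven months. Neither a firm tug nor a successful half-year deployment rules that out. She should move the plates forward until the front wire passes through the cartilage at the base of the first dorsal spine.

I recommend this revised protocol.

1. Dissect a carcass as large as the intended animals. No exact insertion depth is established, so locate the cartilage and confirm clearance above the vertebral column.
2. Prepare two plastic plates of about 45 × 10 × 2 mm, 3 mm silicone pads to go beneath them, 0.8 mm stainless steel wire and a 1 mm braided nylon harness.
3. Position a padded plate on each flank below the fin, with the front holes over the base of the spine at its leading edge.
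4. Push a hollow needle from side to side through the cartilage just where the spine starts, avoiding the hard spine and the vertebrae. It should resist more than muscle does.
5. Insert the rear needle parallel to it, one hole spacing back, through muscle. Draw both wires through and secure the plates.
6. Size the harness loop so that the tag trails clear of the fin, without spare length that invites entanglement.

Support for this placement is limited to a small number of pregnant spurdog, with body size and site not ruled out as influences. It is untested in her species, in smaller animals and beyond a year. She should therefore assign a cause to every early ending, retrieve tags where possible and examine recaptured fish for wire movement. A tag that surfaces early with its plates and harness points to tissue pull-through.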